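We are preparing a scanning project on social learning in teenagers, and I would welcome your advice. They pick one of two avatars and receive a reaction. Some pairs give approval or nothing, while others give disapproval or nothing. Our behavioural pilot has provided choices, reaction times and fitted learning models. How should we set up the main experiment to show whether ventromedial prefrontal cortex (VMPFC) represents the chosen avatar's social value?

Trials with high chosen value tend to be trials on which people feel sure of their choice, and VMPFC activity correlates with that feeling too. A value-only analysis could therefore mislabel confidence as social value.

Add a question after every pick, before the reaction: "How likely is it that you chose the better avatar?" Use a 50–100% slider with a random, recorded starting position.

Once your learning model reproduces the learning curves, build one GLM in which chosen value and confidence both modulate avatar onset, with serial orthogonalisation disabled. Z-score each within participant and run to make the coefficients comparable. Pool approval and disapproval trials, since standardising them separately would erase any confidence difference between them. Include response, rating and feedback events, modulated by response side, slider displacement and prediction error, respectively.

Extract both coefficients from an independent VMPFC mask, test each against zero, and compare them with a paired t-test. Report social value beyond confidence only if value remains significant. Asking for ratings might itself alter VMPFC activity, so limit your conclusion to tasks that include them.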